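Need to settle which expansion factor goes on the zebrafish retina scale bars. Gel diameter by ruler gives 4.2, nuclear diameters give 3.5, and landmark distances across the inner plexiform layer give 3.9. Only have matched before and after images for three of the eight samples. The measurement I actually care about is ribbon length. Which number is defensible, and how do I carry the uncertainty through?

Use 3.9, provided it comes from the same landmarks in your matched images. It measures the tissue itself, in a layer containing ribbons. The ruler includes empty gel, and nuclei often expand differently from their surroundings. Don't average the three. If you are measuring photoreceptor ribbons, repeat the calibration in the outer plexiform layer.

For each matched sample, fit a similarity transform to 10 to 20 well-spread landmarks, using BigWarp in Fiji for example. This gives a scale factor, with residuals showing distortion. Use each sample's own factor for those three and their mean for the other five. If you have all eight gel diameters and they track the landmark factors, you can instead multiply each by the mean landmark-to-gel ratio, about 0.93.

Divide each measured length by its factor. For an unmatched sample, the factor's uncertainty is the SD of the three factors times the square root of (1 + 1/3). An illustrative SD of 0.2 gives 0.23, or 6%, so a 300 nm ribbon carries about 18 nm of calibration uncertainty. That is one standard uncertainty, and a 95% interval needs a t multiplier of 4.3 with only three samples.

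For group results, average ribbons within each fish and use fish as your n. Gel-to-gel scatter is already in the spread between fish, but error in the shared factor doesn't average away. Its relative size is the SD divided by the square root of three, then by 3.9, or 3% here. Adding that in quadrature to the relative standard error of mean length is a reasonable approximation. It cancels in ratios between groups if they expand equally.

Label scale bars in pre-expansion units, state the factor, and say five samples were calibrated indirectly. Dense ribbons may expand less than neuropil, so also report that using 3.5 would lengthen them by 11%, and 4.2 would shorten them by 7%.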